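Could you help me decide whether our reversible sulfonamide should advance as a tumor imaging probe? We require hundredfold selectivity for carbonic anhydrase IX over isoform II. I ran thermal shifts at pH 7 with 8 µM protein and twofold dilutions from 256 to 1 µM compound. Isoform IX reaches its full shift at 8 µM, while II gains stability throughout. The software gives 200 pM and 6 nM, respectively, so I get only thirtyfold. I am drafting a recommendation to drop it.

Hold the recommendation until you have reanalyzed IX. At equilibrium, melting temperature (Tm) should keep increasing past saturation. Yours stops at one equivalent, possibly because the complex dissociates too slowly. The software interprets extra ligand without extra stabilization as weaker binding. That can inflate Kd by an order of magnitude, enough to reverse your decision.

1. Determine the active IX concentration, Pt, since the answer depends on it. Add closely spaced doses from 4 to 16 µM to locate the corner. If it actually lies well above one equivalent, investigate solubility instead.

2. Make the IX model pass through the ligand-free Tm, T₀, and the first saturated point. This is the change that matters most. Display the remaining plateau without fitting it. With total ligand Lt, in molar units and kelvin, use:

   Lt = [Ku(Tm) − 1][Kd(Tm) + Pt/(2Ku(Tm))]

   Ku(T) = exp(−ΔGu/RT)

   ΔGu = ΔHu(1 − T/T₀) + ΔCp[T − T₀ − T ln(T/T₀)]

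   Kd(T) = Kd(Tr) exp[(ΔHb/R)(1/T − 1/Tr)]

   Hold the unfolding parameters ΔHu and ΔCp and the binding enthalpy ΔHb constant.

3. Keep the full fit for II, which behaves normally. Use the same reporting temperature, Tr, for both isoforms.

4. Titrate IX again at pH 5 to weaken binding, using unfolding parameters determined there.

5. Convert both IX results using your sulfonamide's pKa (pKs) and that of the enzyme's zinc-bound water (pKz):

   Kd,int = Kd,obs/[(1 + 10^(pKs − pH))(1 + 10^(pH − pKz))]

   A match within roughly twofold supports the new affinity. Otherwise, selectivity remains unconfirmed.

6. Run titration calorimetry near pH 10, where binding should be nanomolar. The neutral isotherm would be too steep. Anchoring has only narrow support, so this independent check matters.

Finally, divide the observed pH 7 Kd for II by the anchored pH 7 Kd for IX. Compare that ratio with your cutoff, allowing about twofold uncertainty in each constant.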